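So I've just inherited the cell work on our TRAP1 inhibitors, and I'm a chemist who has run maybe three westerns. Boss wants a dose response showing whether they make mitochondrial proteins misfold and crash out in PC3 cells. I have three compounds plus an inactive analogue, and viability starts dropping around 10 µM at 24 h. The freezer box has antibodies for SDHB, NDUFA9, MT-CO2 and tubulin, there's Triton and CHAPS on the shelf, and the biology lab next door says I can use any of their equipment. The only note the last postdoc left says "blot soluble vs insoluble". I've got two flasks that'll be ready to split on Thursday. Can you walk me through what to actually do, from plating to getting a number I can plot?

You'll treat cells, lyse them in mild detergent, spin, and blot both fractions to get the percentage of each protein in the pellet. Start with one compound and the inactive analogue.

On Thursday, seed six-well plates at 250,000 cells per well in 2 ml medium, two wells per dose, keeping a flask going. On Friday, treat with 0, 0.1, 0.3, 1, 3 and 10 µM, all at 0.1% DMSO. Harvest after six hours to limit effects from dying cells. For a positive control, hold a separate dish at 45°C for the last 30 to 60 minutes.

Wash with cold PBS and scrape each well into 100 µl of 1% Triton, 150 mM NaCl and 50 mM Tris pH 7.4 with protease inhibitors. Pool each pair, leave on ice for 30 minutes and equalise concentrations by BCA assay. Sonicate half next door before spinning (start with eight 5-second pulses on ice, avoiding foam), since membrane proteins like MT-CO2 can pellet without being firmly aggregated. Spin 90 µl of each half at 20,000 g for 20 minutes at 4°C. Point the hinges outwards so you can find the pellets. Mix the supernatant with 30 µl of 4× reducing sample buffer. Rinse the pellet, respin, and sonicate it in 120 µl of 1× sample buffer. Warm both at 50°C for ten minutes, since boiling aggregates MT-CO2.

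Run 15 µl of each supernatant and pellet side by side on a 12% gel, transfer to PVDF, and block in 5% milk for an hour. Incubate with SDHB antibody overnight at 4°C (typically 1:1,000), then matching secondary for an hour, washing three times in TBST after each. SDHB is your best bet because TRAP1 regulates its complex. Probe NDUFA9 and MT-CO2 on duplicate blots, and check that tubulin stays mostly soluble and the heat control's SDHB still pellets after sonication.

Measure unsaturated bands in Fiji, subtract background, and plot 100 × pellet/(pellet + soluble) against log dose for three independent experiments. You want a rise that the inactive analogue lacks. If it appears only in the unsonicated half, report reduced extractability rather than aggregation. If the DMSO sample is already mostly insoluble, use more lysis buffer. If only heat causes a shift, try 24 hours at nontoxic doses, then the milder 1% CHAPS.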